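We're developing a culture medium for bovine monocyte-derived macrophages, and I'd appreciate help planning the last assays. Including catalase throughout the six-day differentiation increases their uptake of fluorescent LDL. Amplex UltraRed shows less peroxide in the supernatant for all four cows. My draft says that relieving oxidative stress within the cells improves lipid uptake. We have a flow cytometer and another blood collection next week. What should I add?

Use that blood to test whether suppressing intracellular oxidants undoes catalase's effect. Your assay describes only the medium, and over six days cells may increase their own production. Human dendritic cells can end up with a higher internal signal under prolonged scavenging. That evidence is narrow, so your macrophages could go either way.

Divide each cow's cells into six conditions: vehicle, MitoQ and DPI, each with and without catalase. Titrate both compounds until oxidant staining falls while viability holds. After one day and at harvest, measure supernatant peroxide, CellROX and LDL uptake. Express CellROX as each animal's treated/untreated ratio of medians, after subtracting the matching unstained backgrounds.

If the ratio exceeds one and suppression removes the extra uptake, your draft probably has the direction backwards. If catalase dims the cells and suppression reproduces or enhances the uptake, your interpretation gains support.

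Also block LDL uptake and restain, since uptake may itself sustain the signal. Avoid naming a particular oxidant or enzyme, because neither CellROX nor DPI is specific enough.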